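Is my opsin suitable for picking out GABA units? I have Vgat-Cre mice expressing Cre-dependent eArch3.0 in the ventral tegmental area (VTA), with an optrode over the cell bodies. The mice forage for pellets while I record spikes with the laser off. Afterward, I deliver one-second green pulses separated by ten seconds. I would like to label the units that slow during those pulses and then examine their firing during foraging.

Yes, keep eArch3.0. Opsin choice becomes a concern when these cell bodies must stay suppressed for minutes in an awake mouse. Arch inhibition can wane within a minute of continuous light, so eNpHR3.0 is the better starting point for that job. Your pulses last one second, and the foraging data are collected without light, so nothing depends on sustained suppression.

For each unit, calculate mean light-off firing minus mean light-on firing, using bins of equal length. Shuffle the on and off labels many times, recalculating the difference each time. Accept the unit if its real decrease exceeds 95% of the shuffled differences. Then analyze the foraging activity of the accepted units as planned, describing them as light-responsive, putative GABA neurons.

Results with these opsins are mixed across labs, so check your own pulse-aligned rasters for a prompt, repeatable drop in firing. Passing the shuffle test establishes only that a unit responds to brief light, which is what your labeling requires. You have no reason to inject a new cohort.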